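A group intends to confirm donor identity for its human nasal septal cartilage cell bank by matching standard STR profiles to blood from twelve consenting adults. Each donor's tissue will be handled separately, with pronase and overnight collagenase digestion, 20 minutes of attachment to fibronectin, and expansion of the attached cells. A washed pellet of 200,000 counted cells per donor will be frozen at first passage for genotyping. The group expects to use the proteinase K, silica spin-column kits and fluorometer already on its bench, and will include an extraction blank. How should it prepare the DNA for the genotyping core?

An STR profile records the lengths of repeat alleles in whatever amplifiable human DNA is in the tube. For a match with blood to establish identity, that DNA must come from the banked cells, be plentiful and clean enough to amplify, and still carry the donor's alleles.

Cartilage makes me think first about purity, because its abundant, negatively charged proteoglycans can interfere with extraction and inhibit PCR. But the material going onto the column is several steps removed from cartilage. Pronase and collagenase have broken down the matrix, the cells have been selected by attachment and expanded, and the pellet has been washed. Whatever matrix they make in a short monolayer culture is slight beside that of the tissue. I see no reason for grinding, special extraction chemistry or additional cleanup.

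Quantity is comfortable too. At about six picograms per diploid cell, 200,000 cells contain roughly 1.2 micrograms of DNA, well within a standard column's capacity. An STR reaction needs about a nanogram, so even ten percent recovery would supply around a hundred reactions. Freezing the pellet poses no real threat to targets only a few hundred bases long.

Could the profile represent someone else, or have drifted? Fibronectin attachment selects a subset of cells, but they share the donor's inherited genotype, and first passage leaves little opportunity for an altered clone to take over. The donors are handled separately, and the blank covers contamination from extraction reagents. A swap or substantial mixture during culture is exactly what comparison with blood would reveal. Each step between the pellet and the identity claim therefore seems adequately supported by the existing plan.

The group should use its proteinase K and silica columns according to the kit's cultured-cell protocol, and the blood protocol for the references, carrying the planned blank alongside. It can then elute in the kit buffer, measure double-stranded DNA on the fluorometer, and submit aliquots at the core's requested concentration and volume. The ordinary preparation already on the bench is sufficient.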